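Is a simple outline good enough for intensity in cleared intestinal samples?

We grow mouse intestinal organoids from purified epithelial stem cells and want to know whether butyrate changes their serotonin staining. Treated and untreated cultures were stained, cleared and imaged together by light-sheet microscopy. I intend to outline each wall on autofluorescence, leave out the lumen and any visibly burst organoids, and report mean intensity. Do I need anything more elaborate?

Best answer: Your outline is fine. Extra 3D inspection and trimming matter when measuring nerves in dissected intestine, where the muscle coat and its myenteric plexus can detach unnoticed and bright mesenteric axon bundles can slip into the region. Organoids grown from epithelial stem cells alone have no muscle coat to lose and no incoming nerves. Draw the masks blind to treatment, apply them to the original serotonin channel, and divide summed intensity by mask volume. Then compare the conditions across independent cultures.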